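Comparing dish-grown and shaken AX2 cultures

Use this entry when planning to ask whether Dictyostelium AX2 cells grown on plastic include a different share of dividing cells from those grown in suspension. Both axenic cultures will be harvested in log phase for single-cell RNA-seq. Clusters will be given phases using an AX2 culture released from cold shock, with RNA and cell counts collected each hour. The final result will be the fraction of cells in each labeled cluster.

1. Keep sampling through the second division. Stopping after the first, most synchronous one could omit the hours you need. For unsynchronized, log-phase axenic AX3, cytokinesis markers are enriched among genes peaking at 5–7 h, before a second division at roughly 8 h. Growth markers match about 3 h, close to the first.

2. Pencil in 5–7 h for late G2/M/S and 3 h for growth. Whether AX2 behaves like AX3 is an open question, so these windows must pass the checks below.

3. Lay out hourly profiles of mitotic genes, ribosomal protein genes and cluster markers beside the counts. Give this step the most care. It reveals when your strain divides and which division its cytokinesis markers precede.

4. Group genes by their hour of highest expression and apply a hypergeometric test to every pairing of cluster and hour. Read the annotations too, since overlap alone does not identify a phase. Working windows give mitosis or cytokinesis terms for the 5–7 h cluster and translation terms for the 3 h cluster.

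5. Stage AX2 cells independently with a PCNA reporter and time since division, and compare their expression with the labeled clusters. The labels are otherwise only inferred, and some of the 3 h signal could be a response to rewarming.

6. Should you need per-cell values, and step 3 favors the later hours, try a signature of genes significantly higher at 5–7 h than at 3 h, with 0–2 h set aside. Its reliability still needs testing in step 5. It may also overlook real M/S genes, since those peaking at 1 h are enriched for chromosome segregation and replication as well.

7. Choose one reference for both cultures so that their fractions are comparable. The first run-up is usable when cytokinesis markers rise about equally before each division. When they rise mostly before the second and ribosomal genes peak near the first, calculate the fractions from the 5–7 h and 3 h labels.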